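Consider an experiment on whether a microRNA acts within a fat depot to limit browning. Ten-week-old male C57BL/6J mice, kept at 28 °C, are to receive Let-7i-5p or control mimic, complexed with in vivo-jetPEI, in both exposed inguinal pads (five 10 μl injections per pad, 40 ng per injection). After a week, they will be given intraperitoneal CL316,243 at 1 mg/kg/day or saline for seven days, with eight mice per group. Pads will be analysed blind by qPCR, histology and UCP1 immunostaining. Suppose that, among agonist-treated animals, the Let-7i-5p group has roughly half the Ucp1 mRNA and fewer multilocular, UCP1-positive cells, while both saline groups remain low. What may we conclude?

Before attributing this to local action, I'd ask whether the mimic could have escaped and acted elsewhere. Each pad receives 200 ng, so each mouse gets 400 ng, roughly 0.016 mg/kg. Systemic delivery usually takes something like tens of micrograms, and PEI complexes tend to stay near the injection site. Even substantial leakage would expose other organs to very little, so a remote effect that halves inguinal Ucp1 is unlikely.

The procedure also does more than deliver RNA. Surgery and five needle tracks injure the pad, while PEI and double-stranded RNA can provoke inflammation that alters browning. However, the control mimic group shares all of these, so you would need a large, sequence-specific toxic effect, which should be apparent in your histology. Damage to sympathetic fibres is likewise matched, and CL316,243 stimulates adipocyte β3 receptors directly. Housing at 28 °C keeps background browning low, as the saline groups show.

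You can reasonably conclude that raising Let-7i-5p in inguinal fat blunts β3-agonist-induced browning, most likely by acting within the depot, with the halved Ucp1 mRNA supported by protein staining and morphology. The saline groups leave little room to detect suppression at baseline. The result doesn't identify the responding cell type or direct target, and showing that endogenous Let-7i-5p normally limits browning would require inhibiting it.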